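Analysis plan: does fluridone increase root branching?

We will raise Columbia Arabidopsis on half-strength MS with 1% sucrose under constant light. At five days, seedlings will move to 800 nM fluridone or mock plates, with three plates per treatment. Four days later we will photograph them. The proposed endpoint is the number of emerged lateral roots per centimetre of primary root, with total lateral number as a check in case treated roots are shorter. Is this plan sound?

These endpoints could wrongly dismiss a real increase as a short-root artefact. Fluridone can raise emerged lateral number on pre-existing root while lowering it on later growth, leaving the total nearly unchanged.

We will therefore mark each tip's position at transfer. On day four, we will record counts and lengths above and below the mark and compare each zone with its mock counterpart. A lower count below may partly reflect reduced growth. A higher count above cannot come from a shorter denominator, so we will accept it as a real increase.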